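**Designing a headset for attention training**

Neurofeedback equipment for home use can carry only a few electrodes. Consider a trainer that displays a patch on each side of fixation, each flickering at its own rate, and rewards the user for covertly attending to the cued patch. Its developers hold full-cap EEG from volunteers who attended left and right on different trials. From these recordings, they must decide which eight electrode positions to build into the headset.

Place the electrodes where attention changes the signal. Flicker responses usually peak contralaterally, but their modulation can be ipsilateral, so the strongest sites, even with conditions pooled, may give useless feedback. How often this happens is uncertain, so search both hemispheres.

For each frequency, test attended-minus-unattended maps across the scalp with cluster-based permutations. Sum adjacent, same-sign t-values passing p < .05, and compare their absolute sums with the maxima from at least 1,000 random sign flips of participants' maps, correcting for both frequencies. Choose positions within significant clusters and verify them in new users.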